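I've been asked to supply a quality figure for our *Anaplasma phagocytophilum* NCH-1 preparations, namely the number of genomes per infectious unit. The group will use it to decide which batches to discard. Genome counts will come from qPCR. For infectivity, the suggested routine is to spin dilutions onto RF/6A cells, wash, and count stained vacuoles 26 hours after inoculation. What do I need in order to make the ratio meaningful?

The vacuole titer is my denominator, so every vacuole I miss makes a batch look worse. The suggested routine would miss a lot. Release starts at around 18 h, emptying the original vacuoles and seeding small secondary ones. At 26 h I should expect about a fourfold undercount, which would inflate genomes per infectious unit by the same factor and could condemn a good batch. The deficit probably depends on when I fix, so I won't simply divide it out. I'll prevent it with chloramphenicol.

My procedure will be as follows.

1. I'll sonicate briefly, set aside a sample for qPCR, and inoculate straight away. An hour in medium at 37°C would cost about half the infectivity while leaving the genome count unchanged, doubling my ratio.
2. At time zero, I'll add duplicate twofold dilutions to confluent RF/6A cells in a 96-well plate, using 100 µL per well.
3. I'll centrifuge at 1,000 × g for 3 min and incubate for 1 h at 37°C with 5% CO₂. After two washes in warm Hanks solution, the cells will get antibiotic-free medium.
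4. **At 16 h, I'll add chloramphenicol to 105 µM, or 34 µg/mL, and keep it there until fixation.** This matters most, as it holds the bacteria in their first vacuoles and stops reinfection. A 4 p.m. inoculation puts this step at 8 a.m.
5. At 24 h, I'll fix with ice-cold methanol for 10 min and stain with DAPI and P44 antiserum.
6. I'll average double-positive vacuoles over four 40× fields per dilution, keeping dilutions that give fewer than 50 per field and halve in sequence.
7. I'll calculate units/mL as the mean × (well area ÷ field area) × fold dilution ÷ 0.1 mL.

For each batch, I'll divide genomes/mL by this single-round titer and give the group that figure.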